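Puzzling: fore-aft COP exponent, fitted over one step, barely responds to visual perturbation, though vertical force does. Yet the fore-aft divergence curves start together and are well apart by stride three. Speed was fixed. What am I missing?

Your fit probably ends before the effect begins. Although fore-aft COP repeats every step, its divergence curve can keep rising beyond two strides in healthy treadmill walking, whereas vertical force bends after about 0.5 to 0.75 stride. One step therefore captures most of the vertical rise but only the start of the fore-aft one.

Extend the curves until they level off, then fit between the first crossings of 10% and 90% of the rise from starting value to maximum. Overlay the fits and check that the result survives modest changes in thresholds and curve length. If a long, slow climb dominates or there's no straight region, compare the rise in log divergence by stride three instead.

Why fore-aft COP levels off so late is uncertain. There are three explanations for your gap to check, in this order:

- People may wander along the belt more under perturbation, which COP records directly. Plot stride-averaged COP, then subtract a moving average about two strides long and rerun. If the gap disappears, it mainly reflects position control, which is worth reporting separately.
- The stepping pattern itself may diverge later. If the gap survives, refit the detrended curve, whose bend may have moved.
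- Stride timing may be more variable, letting neighbours slip out of phase. If normalising each stride to 100 points closes the gap, timing is the main contributor.

Also plot each participant's perturbed minus control curve, using equal stride counts and embedding settings. That shows when the separation develops and whether a few people drive it.

Keep the one-step result, and label the new fit exploratory until you've confirmed it in other trials.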